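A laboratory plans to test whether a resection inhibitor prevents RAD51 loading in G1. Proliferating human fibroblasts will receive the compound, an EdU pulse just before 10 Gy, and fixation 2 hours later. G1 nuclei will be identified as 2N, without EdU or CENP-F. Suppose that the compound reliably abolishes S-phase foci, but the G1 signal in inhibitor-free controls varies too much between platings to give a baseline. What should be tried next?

An unstable compound is the natural suspect, but it cannot explain variation in controls that never receive it.

Consider instead the delay between treating the cells and sorting them into classes. Where one class feeds another, a signal in the second may be imported, and its size then depends on the traffic.

Here G2 and mitosis feed G1. Cells damaged before division probably contribute daughters with foci, so platings with more divisions could show a higher baseline. An inhibitor acting solely on their mothers would appear to work in G1.

The next experiment should establish whether these G1 cells were irradiated in G1, which a brief EdU pulse cannot show. Set up sham and irradiated cultures, each with vehicle or 50 ng/mL nocodazole to stop division, from 1 hour before exposure until fixation. Keep EdU present until fixation to catch cells entering S, omit labelled, mitotic and 4N cells, verify that S/G2 foci still form, and compare sham-subtracted responses over three experiments. Return to the inhibitor only if a G1 response remains, and keep the block in place when testing it.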